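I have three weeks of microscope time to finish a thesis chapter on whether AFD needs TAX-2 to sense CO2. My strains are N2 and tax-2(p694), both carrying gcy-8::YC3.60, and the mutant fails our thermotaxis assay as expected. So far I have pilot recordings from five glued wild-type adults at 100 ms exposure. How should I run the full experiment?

Start crossing that sensor into tax-2(ot25) today. You need this null because failed thermotaxis does not prove that the p694 promoter deletion eliminates TAX-2 from AFD. Both mutants still respond to CO2, but p694 boosts the late rise while ot25 loses it, so your present strains would mislead you.

Save the faint worms and sequence them, since the null turns down gcy-8. Expect to exceed 100 ms, and run N2 at every exposure you use.

Collect 10–20 adults per genotype on several days. Give three minutes of 3% CO2 in 21% O2, plus mock switches.

With onset at zero, compute the fractional YFP/CFP change, (Rf − R0)/R0, three times:

- For the dip, use −30 to −10 s as R0 and 10 to 30 s as Rf.
- For the rise, use −30 to 0 s and 150 to 180 s.
- For the removal spike, use 164 to 172 s and 188 to 196 s.

Refine these windows on your pilots. Before writing "absent," check that an N2-sized change would show in the faint recordings.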